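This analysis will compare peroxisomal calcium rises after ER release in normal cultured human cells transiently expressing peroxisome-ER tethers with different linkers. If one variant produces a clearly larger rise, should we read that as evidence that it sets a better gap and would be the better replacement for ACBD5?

That result alone will support neither reading. In HeLa cells, linkers can also change targeting and peroxisome position, on qualitative evidence, and enhancement can fail to predict rescue.

We will compare localization against a peroxisome marker in sensor-expressing cells of similar tether brightness. Each variant and a non-bridging control will then be assayed under control and ACBD5 siRNA, with the tether-by-depletion interaction tested across independent transfections. Replacement will require rescue. Unless electron microscopy shows different gaps with targeting, position and contact extent matched, we will attribute the difference to the construct as a whole.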